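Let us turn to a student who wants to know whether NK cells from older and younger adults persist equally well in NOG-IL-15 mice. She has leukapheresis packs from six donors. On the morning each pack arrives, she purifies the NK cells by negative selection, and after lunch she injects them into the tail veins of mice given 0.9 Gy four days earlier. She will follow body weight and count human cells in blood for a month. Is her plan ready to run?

Whenever human NK cells go into an irradiated mouse that makes human IL-15, ask where those cells spent the previous week. Cells lifted straight from feeders and cytokines arrive activated, and they can make mice lose weight within a day or two, drastically so with some donors. For such cultures, you would wash the cells and withhold every cytokine for the last two to four days. Laboratories have had mixed results with that remedy, so you would check it in a pilot.

Now, where were her cells? They were circulating in a person. They have met neither feeders nor added cytokines, so there is no culture-induced activation to let subside. Parking them in bare medium would only cost her viable cells.

She should therefore go ahead. She checks purity and viability, injects equal live numbers from every donor on the day of isolation, and keeps her light irradiation. She weighs the animals routinely, counts human CD45-positive, CD56-positive cells weekly, and compares the age groups with the donor as her unit of replication.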